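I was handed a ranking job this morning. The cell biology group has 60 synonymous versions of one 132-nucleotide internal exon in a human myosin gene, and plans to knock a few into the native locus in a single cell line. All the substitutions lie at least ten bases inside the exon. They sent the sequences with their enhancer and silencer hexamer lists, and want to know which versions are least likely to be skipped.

My default is to measure motif coverage inside the exon, and its weakness is that it ignores the neighborhood. That hurts when I am sorting exons from pseudo-exons across the genome, where a whole region can look favorable. There I would subtract flanking intron coverage from exon coverage and divide by the larger value.

Do the neighborhoods differ here? They don't, because all 60 versions go into one locus and no edit touches an intron. I would be comparing each with the same number, which cannot improve the ordering for either list. I'll stay with my default.

I'll drop the three outermost bases at either end and scan the remaining 126 on the sense strand. For each list, I'll record the fraction of bases lying within any match, without counting overlaps twice. The unedited exon gets the same treatment as a reference. Versions that retain its enhancer coverage and gain no silencer coverage go to the top.

Motif lists give only a prediction, so I'll ask the group to confirm inclusion by RT-PCR in the edited cells.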